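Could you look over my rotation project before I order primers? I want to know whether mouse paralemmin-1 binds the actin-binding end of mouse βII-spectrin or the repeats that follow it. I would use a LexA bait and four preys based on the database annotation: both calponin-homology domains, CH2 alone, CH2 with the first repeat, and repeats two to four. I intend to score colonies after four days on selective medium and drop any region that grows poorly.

Please change the panel before you drop anything, because your rule could eliminate the very region that binds. All your CH2 preys retain that domain's first helix, which suppresses the two-hybrid signal with paralemmin-1. Spectrin 1–411 is silent and 169–411 is weak, whereas 185–411, which lacks the helix, is strong.

Make your CH2-plus-repeat prey 169–411, and order one more forward primer for 185–411. Keep the ends and the vector otherwise identical. The far end matters as well: 169–308 retains the helix but lacks most of the first repeat and gives a partial signal, so preys differing at both ends are hard to compare.

Transform each with your bait and with empty bait vector, and blot to compare prey amounts. Score across a 3-aminotriazole series, as colonies on a single permissive plate can hide a large difference in strength. Set aside any cut prey that grows without paralemmin-1.

Then narrow the site from 185–411, trying 231–349 next, and plan a binding test with intact spectrin to seek confirmation.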